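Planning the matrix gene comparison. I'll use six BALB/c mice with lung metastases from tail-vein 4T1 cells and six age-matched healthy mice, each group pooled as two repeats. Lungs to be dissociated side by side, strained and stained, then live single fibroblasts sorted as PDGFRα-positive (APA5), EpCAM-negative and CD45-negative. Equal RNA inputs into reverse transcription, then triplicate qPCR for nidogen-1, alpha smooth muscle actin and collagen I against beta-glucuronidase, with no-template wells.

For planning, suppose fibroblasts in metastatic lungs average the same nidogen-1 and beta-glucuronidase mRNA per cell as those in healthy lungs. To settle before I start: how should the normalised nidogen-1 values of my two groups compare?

I'll follow the nidogen-1 message from the lung to the Ct value. It starts inside fibroblasts, at the same average ratio to beta-glucuronidase in both groups. The protein is secreted and left behind in digested matrix, but the mRNA travels with the cell. Some will decay during dissociation, though side-by-side handling should make that loss similar.

Next I lose cells on the strainer and at the gate. Fibroblasts embedded in nodules may be released poorly, and activated ones can lower PDGFRα, so I may undersample them. Losing cells only reduces yield unless their nidogen-1 ratio differs. If I missed a fifth of the fibroblasts and they carried half the average nidogen-1, the remainder would read roughly 12% high. A twofold shift would need a large, very different population to go missing, which I have little reason to expect.

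What could join them in the tube? Metastatic 4T1 lungs are full of myeloid and tumour cells, which could add beta-glucuronidase with little nidogen-1. CD45 and singlet gating remove the former. Some 4T1 cells may lose EpCAM, but they would also have to stain convincingly for PDGFRα. If contaminants supplied a tenth of the reference message, my ratio would fall by about 10%, or 0.15 cycles. To halve it they would have to supply half, which is unlikely after this sort.

Finally, the RNA becomes cDNA. If activated fibroblasts hold more total RNA, equal inputs represent fewer cells and both Ct values rise together, which cancels on normalisation.

I therefore expect the normalised nidogen-1 values to be about equal, with a metastatic-to-healthy ratio near 1 and a ΔΔCt near zero. Alpha smooth muscle actin and collagen I could rise without changing that.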